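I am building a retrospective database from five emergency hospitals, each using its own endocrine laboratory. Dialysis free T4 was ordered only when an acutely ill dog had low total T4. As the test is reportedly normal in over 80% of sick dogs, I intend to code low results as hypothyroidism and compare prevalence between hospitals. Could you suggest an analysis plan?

Base your coding on retests after recovery, two to four weeks after discharge, and leave dogs without follow-up unclassified. Illness alone can lower free T4.

Your 80% includes dogs with normal total T4 and so overstates performance in your records. Among sick euthyroid dogs with low total T4, roughly 40% to over 95% test normal. Measurement conditions could therefore masquerade as differences in prevalence.

The evidence is limited and its variation unexplained, so obtain each laboratory's figures for this subgroup, record its kit and reference interval, and analyse each site separately.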